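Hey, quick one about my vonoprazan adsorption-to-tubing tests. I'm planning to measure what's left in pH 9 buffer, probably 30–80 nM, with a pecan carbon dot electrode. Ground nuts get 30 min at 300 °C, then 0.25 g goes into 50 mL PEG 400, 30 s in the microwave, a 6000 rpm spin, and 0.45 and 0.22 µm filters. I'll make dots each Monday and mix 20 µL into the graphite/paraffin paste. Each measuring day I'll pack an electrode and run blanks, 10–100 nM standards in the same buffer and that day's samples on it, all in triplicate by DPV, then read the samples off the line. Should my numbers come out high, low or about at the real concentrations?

Let's put a standard and a sample side by side and see what differs. We might first suspect the dots, since pecans vary and a short microwave treatment won't give identical surface chemistry every Monday. Suppose one batch gives 30% less current per nanomolar. That day's standards and samples meet the same electrode, so the slope and the blank-corrected sample signal both fall by 30%, and the factor cancels when we divide. Packing differences cancel in the same way. A batch would matter only if it were so poor that 30 nM disappeared into the noise, and we'd see that in the standards.

That cancellation does need the electrode to hold steady through the day. If oxidation products foul it and we always run samples last, we'd read low. But a loss large enough to matter should show up as successively shrinking peaks in the triplicates, and repeating a 50 nM standard at the end would size it. Nothing here gives us reason to assume a large drift.

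What else differs? The buffer and pH match, but only the samples have touched tubing, which could release additives. These would have to oxidize near the drug's peak or appreciably coat the paste. For ordinary contact between aqueous buffer and rinsed laboratory tubing, that is an unlikely source of major error, and passing one of the blanks through the tubing would reveal any overlapping peak.

So we should expect your numbers to come out at about the real concentrations. Your 30–80 nM samples sit inside a calibration made in the same buffer, on the same electrode, on the same day. The slopes may move from week to week without moving the calculated concentrations, and drug lost to the tubing will appear as the real decrease you want to measure.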